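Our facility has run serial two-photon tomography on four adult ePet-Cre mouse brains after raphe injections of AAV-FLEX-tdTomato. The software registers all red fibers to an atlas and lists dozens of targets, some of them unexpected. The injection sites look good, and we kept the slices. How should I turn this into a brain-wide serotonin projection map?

These images arise from any neuron making tdTomato, including non-serotonergic cells in which the FLEX vector expresses without Cre. Their axons can enter your atlas even when the injection site looks specific.

Stain the saved slices from each candidate target for serotonin and its transporter, SERT, in channels distinct from tdTomato. Start with sparse or surprising regions. In high-resolution confocal stacks, require either marker to track the red fiber across consecutive planes. Keep only fields confirmed this way, and list red-only fibers as unconfirmed, since genuine axons sometimes stain weakly.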